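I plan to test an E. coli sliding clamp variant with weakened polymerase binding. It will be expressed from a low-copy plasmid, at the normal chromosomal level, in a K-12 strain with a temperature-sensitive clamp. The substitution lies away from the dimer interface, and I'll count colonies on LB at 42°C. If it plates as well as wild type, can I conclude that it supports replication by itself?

**Best answer**

Most people would suspect rescue by overexpression, but your expression level is normal.

The harder issue is that you are treating a disabled molecule as gone, when its surviving interactions can alter the result. Compare the enzyme OGT: making a substrate's cleavage site uncuttable reduces nearby sugar attachment, probably by trapping the enzyme, whereas deleting the site has little effect.

Your heated host clamp may also keep interacting. Leftover protein can compete for partners and make a weak binder look too poor, even at equal expression. For clamps, though, there is evidence of the opposite error: resident subunits can hide defects, apparently through mixed dimers. You might be crediting the variant with a joint effort. Reports go both ways, so test yours.

For now, claim only that it complements this temperature-sensitive strain. To show that it works alone, shuffle the same construct into a strain deleted for chromosomal dnaN, the clamp gene, with wild type in parallel. Confirm loss of the covering plasmid and, using a distinguishing blot, its protein. Then compare hosts at 42°C. If only the wild-type construct lets cells lose the covering plasmid, your variant cannot support growth alone under those conditions.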